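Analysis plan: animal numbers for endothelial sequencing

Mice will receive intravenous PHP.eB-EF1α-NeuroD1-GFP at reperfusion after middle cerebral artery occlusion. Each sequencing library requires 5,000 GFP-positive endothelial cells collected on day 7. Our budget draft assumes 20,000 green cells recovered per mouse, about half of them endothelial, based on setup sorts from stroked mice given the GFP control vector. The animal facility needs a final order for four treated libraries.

The order will wait for a pilot of NeuroD1-GFP itself in stroked mice, using the final dose, route and timing. Stroke can make the control vector label vessels heavily, whereas NeuroD1-GFP labels mostly neurons by day 7. Borrowing the control's fraction could leave us short by a factor of tens.

For each vector separately, we will calculate:

Animals per pool = cells required / (GFP-positive cells recovered per animal × endothelial fraction).

The draft implies 5,000 / (20,000 × 0.5), rounded up to one mouse. A provisional NeuroD1 fraction of 1% instead requires 25 mice per pool, or 100 overall. That fraction rests on limited evidence, so pilot cytometry will establish both it and the total yield. Sections stained for GFP, NeuroD1, CD31 and NeuN will confirm identities, with injured and healthy GFP groups for comparison.

If green endothelium proves scarce, we will sort both arms on CD31 regardless of GFP and assay cargo RNA and vector genomes. Nonfluorescent endothelial cells may still carry the transcript and respond to it.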